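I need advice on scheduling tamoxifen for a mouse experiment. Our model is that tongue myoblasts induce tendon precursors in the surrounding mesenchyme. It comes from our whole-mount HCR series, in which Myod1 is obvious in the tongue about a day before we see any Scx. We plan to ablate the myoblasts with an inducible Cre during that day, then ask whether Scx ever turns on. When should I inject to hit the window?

A series like yours records when each transcript becomes detectable in a fixed, intact tongue. Abundant transcripts cross that threshold promptly, while weak ones in facial mesenchyme can go unseen for something like a day. Your whole window could come from that difference, so verify it before scheduling injections. Extra probe or good limb staining cannot verify it.

Freeze unfixed heads in OCT, covering the window and earlier stages. Cut serial 12–20 µm sections, fix them on slides in cold 4% paraformaldehyde for 15 minutes, pass them through ethanol, and run HCR for both genes. Score several embryos against adjacent no-probe sections, extending backward until each gene is undetectable. The evidence for such delays is slim, and this will show whether your tongues are affected.

If the gap survives, time the dose so that ablation finishes before Scx appears on sections. If Scx is already present, ablation then would test maintenance, and your timeline would no longer support induction. Read the ablated embryos on sections too, and confirm tendon identity by position and further markers.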